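A bright patch beside the nucleus is most of what antibody staining shows of the copper pump ATP7A in fibroblasts. Disperse the pump from that patch, the Golgi, and it fades from view although a blot finds just as much. Any image that depends on fluorescence collecting in one place can miss something plentiful.

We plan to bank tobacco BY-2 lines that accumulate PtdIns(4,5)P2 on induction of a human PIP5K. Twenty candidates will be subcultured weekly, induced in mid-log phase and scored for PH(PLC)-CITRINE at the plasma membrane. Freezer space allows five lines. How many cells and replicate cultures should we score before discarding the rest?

Here the lipid is what may be plentiful, and the membrane is where fluorescence must collect. Unlike the pump, the lipid isn't labelled directly, so a free probe must also reach it and stay bound. If that fails, more counting only makes a false negative look certain.

In Arabidopsis roots, this sensor can stay cytosolic despite massive PtdIns(4,5)P2 accumulation driven by the kinase. Competition or rapid turnover may explain it. Suspect the same in BY-2 cells, and spend the replication on lipid measurements.

1. Label at least three induced and three mock cultures of every candidate and the parent with ³²P-orthophosphate.
2. Quantify PtdInsP2 and PtdInsP by thin-layer chromatography, as fractions of labelled phospholipid.
3. Bank lines with parent-like mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff.
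4. Treat loss of membrane PH(FAPP1), a PtdIns4P sensor, as corroboration only.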